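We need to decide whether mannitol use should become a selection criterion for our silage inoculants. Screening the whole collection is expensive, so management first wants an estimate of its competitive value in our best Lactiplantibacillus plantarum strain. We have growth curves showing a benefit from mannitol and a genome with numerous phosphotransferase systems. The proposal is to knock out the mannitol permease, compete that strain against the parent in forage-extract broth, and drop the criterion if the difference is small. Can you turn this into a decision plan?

Your decision depends on the mutant actually being unable to use mannitol. With so many phosphotransferase systems, another permease might feed the remaining enzymes, and you could discard a valuable trait because both competitors still had it. That bypass is unproven in your strain, but with one construction I would target mtlD, encoding mannitol-1-phosphate dehydrogenase.

1. Map the pathway and search for anything likely to replace MtlD. If you find nothing, delete its gene in frame.
2. Inoculate washed cells into defined medium with mannitol as the only sugar. Include the parent and no-sugar controls, and continue for about 72 hours, because an overnight reading can miss slow use.
3. Grow each strain in replicate broth cultures with and without mannitol, recording pH. Calculate R as the area under the growth curve with mannitol divided by the area without. A mutant R within replicate variation of one supports a clean block. A higher value, particularly with extra acid, suggests residual use. A lower value reveals inhibition, possibly from accumulated mannitol phosphate, which would make the trait look more valuable than it is.
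4. If there is inhibition, test a dilution series for a concentration that helps the parent without hurting the mutant. Note whether it resembles the levels in your silage.
5. Confirm normal growth on glucose and recovery of mannitol growth when mtlD is supplied again.
6. Compete the strains with and without mannitol, making sure that the base medium supplies another sugar and is itself free of mannitol. Divide the final mutant-to-parent ratio by the starting ratio. The index should be near one without mannitol.

Agree beforehand on the advantage that would justify screening. If a fully blocked, uninhibited mutant loses by that much at realistic concentrations, proceed. If it keeps pace, give the trait low priority under these conditions. If inhibition persists, tell management that the figure combines lost nutrition with mannitol sensitivity and cannot justify the screen by itself.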